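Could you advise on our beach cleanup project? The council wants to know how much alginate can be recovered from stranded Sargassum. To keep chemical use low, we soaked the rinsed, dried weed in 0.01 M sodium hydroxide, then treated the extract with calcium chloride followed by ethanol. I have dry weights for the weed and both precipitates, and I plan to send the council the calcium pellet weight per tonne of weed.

Measure the sugars before sending that figure. Alkali this weak frees little alginate, so the pellet may be mostly other material, with fucose exceeding mannuronic acid. Its weight could exaggerate recovery severalfold, perhaps tenfold, though evidence is sparse and Sargassum may differ.

Hydrolyse both washed precipitates, since alginate can escape calcium, and run a known alginate for recovery. Quantify fucose and mannuronic and guluronic acids by anion-exchange chromatography. Each solid's alginate mass is its dry mass × 0.907 × the summed, recovery-corrected mass fractions of those acids. Report that per dry tonne, and name each solid by its sugars.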